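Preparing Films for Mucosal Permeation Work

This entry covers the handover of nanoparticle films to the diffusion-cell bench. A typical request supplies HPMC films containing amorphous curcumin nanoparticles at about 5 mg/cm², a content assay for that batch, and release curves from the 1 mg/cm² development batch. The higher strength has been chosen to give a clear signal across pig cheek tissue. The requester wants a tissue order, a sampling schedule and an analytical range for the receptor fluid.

1. Measure release from the actual batch, alongside the development strength, before ordering tissue. Extra loading can reduce the milligrams leaving a persistent gel, probably because drug dissolves, accumulates and precipitates inside it. Neither square-root extrapolation nor the development batch's released mass provides a safe minimum, and poor release could be mistaken for poor permeability.

2. Set up that test for a few percent release. Concentration is measured payload × area × fraction released ÷ volume. For example, 4 mg/cm² × 1 cm² × 0.03 ÷ 200 mL gives 0.6 µg/mL. Early samples may be weaker, so dilute minimally and include standards well below this.

3. Check total dose per volume against measured solubility, because a saturated bath also produces a flat curve.

4. Record the time to complete disintegration in simulated saliva, because a lingering gel is the suspected cause. Treat about nine hours as concerning and about six as more favorable, without using either as a pass mark.

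5. Graph all time points as percent and as mass per area, since a lower percentage alone need not mean less drug. Follow up an early plateau or a drop in mass by assaying the residue and running X-ray diffraction.

6. Return a failing batch for a change of matrix. Faster-disintegrating hydroxypropyl or pregelatinized starch can raise high-load release roughly tenfold or more. Do not hold a tissue slot for a plasticizer swap or for added polyvinyl alcohol or alginate. These are unlikely to restore release, even if they benefit the development strength.

7. Verify the replacement's release, content uniformity and crystallinity after storage, because uneven or aging films will confound permeation results.

8. Set the schedule and tissue order from the accepted film's curve. Use released mass divided by receptor volume as a rough upper concentration, and calibrate far below it because tissue slows and retains drug.

These precautions rest on limited in vitro evidence. Testing intermediate strengths will show where a particular formulation starts to fail.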